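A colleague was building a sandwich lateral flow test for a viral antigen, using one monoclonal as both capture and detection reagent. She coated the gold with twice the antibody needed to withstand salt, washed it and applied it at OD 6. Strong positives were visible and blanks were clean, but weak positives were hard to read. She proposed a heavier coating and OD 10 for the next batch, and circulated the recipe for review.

A test line records only antigen that still has a free epitope when it reaches the capture antibody. The conjugate binds throughout migration, while the line gets only brief contact. With one monoclonal in both roles, either proposed increase could cover more epitopes and send labeled antigen past the line. Washing, stable gold and a multivalent virus do not guarantee protection.

Cutting the dose blindly would also be a guess. Some strips perform best around OD 0.5, whereas others gain signal until background stops them at OD 4–6. Results are mixed across labs, and masking is inferred from limited evidence, so she should measure the direction in her own assay.

1. Confirm the minimum stabilizing loading on OD 1 gold. It is the smallest antibody dose that holds A540/A620 near its unaggregated value, about 3, after salt is added.
2. Prepare blocked, washed batches at 0.5, 1, 1.5 and 2 times this minimum, plus 2.5 times to bracket her current coating. Check each spectrum for aggregation.
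3. Run every batch at OD 0.5, 1, 2, 4, 6 and 8 in one fixed volume. This is the essential change, because both factors set the detector dose. Nominal antibody per strip is loading (µg/mL at OD 1) × OD × volume (mL).
4. Test positives and blanks at least twice per condition, including a weak positive in real matrix. Chart line intensity and background against both factors.
5. Select the strongest stable condition with clean blanks, widening the grid if the winner is on its border.
6. If more signal is needed, try extra capture antibody or another running buffer.

Fading as detector rises at constant antigen would suggest masking. Strengthening on sample dilution would instead suggest a classical hook or matrix interference. She should compare both recipes on replicated serial dilutions before claiming a better detection limit.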